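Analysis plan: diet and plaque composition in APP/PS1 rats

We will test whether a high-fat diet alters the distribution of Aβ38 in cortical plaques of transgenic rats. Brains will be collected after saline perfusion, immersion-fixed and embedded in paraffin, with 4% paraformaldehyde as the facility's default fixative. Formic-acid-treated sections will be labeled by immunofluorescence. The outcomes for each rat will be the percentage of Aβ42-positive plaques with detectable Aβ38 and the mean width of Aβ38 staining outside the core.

These measurements arise from peptide that remains in place and accessible to antibody after fixation and processing. In NL-G-F knock-in mice, paraformaldehyde gives Aβ38 halos, while Bouin's or Davidson's gives compact plaques. In NL-F mice, limited evidence indicates that plaque Aβ38 is visible after Bouin's but not paraformaldehyde. Neither effect is established in rats, and the default fixative alone could not reveal one, so we will check both outcomes.

Each rat will contribute one hemisphere to 4% paraformaldehyde and one to Bouin's, handled with precautions for picric acid, which is explosive when dry. Embedding, formic acid retrieval and imaging settings will be identical. We will double-label Aβ38 and Aβ42 and also stain N-terminal Aβ. Before testing diet, we will calculate the difference between hemispheres for each outcome in each rat.

If hemispheres agree across animals, we will retain the default protocol. Otherwise, we will report the affected outcome as fixative-dependent, estimate the diet effect separately within each fixative, and describe neither appearance as native without independent evidence.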